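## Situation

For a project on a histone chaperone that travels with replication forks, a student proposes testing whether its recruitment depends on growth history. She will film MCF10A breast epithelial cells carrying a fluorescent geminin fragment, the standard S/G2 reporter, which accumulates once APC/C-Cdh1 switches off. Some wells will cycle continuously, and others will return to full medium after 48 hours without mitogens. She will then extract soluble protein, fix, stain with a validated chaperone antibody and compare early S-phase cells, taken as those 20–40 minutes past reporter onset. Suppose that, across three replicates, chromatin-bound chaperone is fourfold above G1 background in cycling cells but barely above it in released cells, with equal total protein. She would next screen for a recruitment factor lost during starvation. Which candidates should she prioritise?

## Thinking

Before ranking candidates, I should ask whether these cells have a recruitment defect at all. A chaperone that travels with forks will be scarce on chromatin either because it cannot bind them or because there are few forks to bind.

Loss of the chaperone itself is excluded by the equal total protein. A general failure of extraction or staining is hard to square with the reproducible fourfold signal in cycling cells. That leaves me wondering whether the two populations are really at the same stage.

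The geminin fragment is a degradation substrate. Its appearance says that APC/C-Cdh1 has switched off, but says nothing direct about DNA synthesis. In cycling cells those events are usually close together. Origin firing, though, also needs licensed origins, sufficient kinase activity and initiation factors, and I know as background biology that quiescent cells run down much of this machinery. After 48 hours without mitogens, the interval between reporter onset and substantial replication could well be longer. With a window of only 20–40 minutes, even a modest delay would mean comparing cells that have forks with cells that have almost none. Extraction would then wash away perfectly competent chaperone, giving exactly this result.

Could starvation instead slow the reporter's synthesis? That would delay visible onset and make the released cells older than assumed, which should favour finding forks, so it does not readily explain the deficit. Delayed or sparse origin firing does, and three replicates would simply repeat the same mismatch.

I cannot tell that this has happened, but it is plausible enough that I would not spend a screen on these data. She should prioritise no candidates yet. I would have her repeat the imaging with a short EdU pulse just before extraction, include cells up to several hours past reporter onset, and compare bound chaperone in early S-phase cells at matched EdU incorporation. If EdU and chaperone rise late together, growth history has changed replication timing. Only a deficit in cells replicating equally would justify hunting for a recruitment factor.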